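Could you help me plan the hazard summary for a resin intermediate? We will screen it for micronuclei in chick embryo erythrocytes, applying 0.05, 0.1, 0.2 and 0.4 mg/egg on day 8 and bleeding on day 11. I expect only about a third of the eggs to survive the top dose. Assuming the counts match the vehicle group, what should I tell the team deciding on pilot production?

You would need one more test before reassuring them. When strong toxicity arrives below roughly 1 mg/egg, day-8 dosing can overlook a genotoxin, as happens with benzo[a]pyrene. Day-9 dosing permits more of that compound and reveals it, though experience with this remedy is very limited.

Run a new range-finder on day 9, stepping upward from your day-8 limit. Give the highest dose that preserves at least 40% viability once on day 9, then bleed on day 11. Until those slides are read, tell the team that chromosome damage remains an open question.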